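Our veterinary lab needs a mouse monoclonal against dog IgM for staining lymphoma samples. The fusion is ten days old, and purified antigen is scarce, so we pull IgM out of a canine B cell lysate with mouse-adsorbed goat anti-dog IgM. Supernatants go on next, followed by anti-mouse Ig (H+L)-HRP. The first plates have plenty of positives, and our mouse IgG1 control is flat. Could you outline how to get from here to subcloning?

Positives in this sandwich can arise in two ways: a mouse antibody binds the dog antigen, or the goat coat binds mouse IgM directly. Mammalian μ chains share epitopes, and mouse adsorbents, being mostly IgG, can leave the cross-reactive antibodies behind. Every IgM secretor could therefore score while your IgG1 control stays flat. The evidence is thin and concerns anti-human serum, so begin by testing your lot.

1. Run irrelevant mouse IgM at a supernatant-like concentration, with and without lysate and coat. A signal requiring only the coat indicates cross-capture.
2. Most importantly, add parallel plates developed with protein G-HRP, which does not report IgM. These need F(ab')2 capture antibody, as whole goat IgG binds protein G. Both irrelevant IgM and lysate alone should read at background.
3. Keep your original conjugate too, because it catches IgG that protein G detects poorly.
4. Isotype the hits and subclone the lysate-dependent IgG producers. Judge any IgM you want on directly coated antigen.
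5. Confirm your choices on purified dog IgM and on IgM-positive and IgM-negative cells.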